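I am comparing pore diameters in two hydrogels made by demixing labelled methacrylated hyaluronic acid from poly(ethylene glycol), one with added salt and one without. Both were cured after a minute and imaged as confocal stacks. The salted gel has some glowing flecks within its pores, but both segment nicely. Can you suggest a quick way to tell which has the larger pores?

Treat those flecks as pore space first. A distance transform takes each one for a wall, and a central fleck can halve a pore's apparent diameter despite perfect segmentation. Your salted gel could look finer for that reason alone.

Copy both masks, label the bright components in 3D, and reassign those fully surrounded by pore. Then compare calibrated mean local thickness. This fix has had little validation, so check it against manual wall-to-wall widths in both gels, ignoring flecks. If flecks merge with walls, report the manual widths and identify them as such.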